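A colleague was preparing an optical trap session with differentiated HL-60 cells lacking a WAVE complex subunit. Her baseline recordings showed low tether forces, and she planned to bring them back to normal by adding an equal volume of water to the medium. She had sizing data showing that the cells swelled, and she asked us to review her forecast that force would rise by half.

That forecast probably predicts a rise she will not see. Doubling a round cell's volume multiplies its apparent area by 2^(2/3), adding about 60%, while neutrophils keep roughly 100% spare in folds. These apparently open at almost constant tension, even when tension starts low. She should predict an after-to-before force ratio near 1.0. Because reports differ between labs, she should check by pulling tethers from the same cells before and after dilution, alongside an isotonic sham. Neither bigger cells nor a rescued phenotype would show that tension had recovered.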